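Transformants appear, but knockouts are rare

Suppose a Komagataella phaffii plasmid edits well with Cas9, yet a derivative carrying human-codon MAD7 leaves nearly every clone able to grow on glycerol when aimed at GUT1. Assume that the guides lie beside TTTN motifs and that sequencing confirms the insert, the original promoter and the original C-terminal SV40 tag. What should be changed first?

Replace SV40 with a single C-terminal nuclear localization signal from K. phaffii Set7. This typically lifts GUT1 disruption by human-codon MAD7 from a few percent to a majority of clones. Recoding for the host is tempting, but can abolish editing with Set7.

The tag is the likeliest culprit here. Equally poor editing with both tags, using a validated guide and about 40 clones each while a Cas9 control succeeds, would shift suspicion to the coding sequence. Unless you see that result, keep the gene and adopt Set7.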